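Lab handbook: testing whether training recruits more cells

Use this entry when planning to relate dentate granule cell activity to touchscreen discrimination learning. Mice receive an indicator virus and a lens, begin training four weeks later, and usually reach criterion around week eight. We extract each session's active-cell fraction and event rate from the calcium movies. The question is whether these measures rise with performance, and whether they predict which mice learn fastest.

The usual approach is to express plenty of GCaMP6s or jGCaMP8s and credit any rise in activity to training. However, these indicators can themselves drive granule cells toward generalized seizures, typically at weeks 6–8, just as our mice master the task.

1. Use GCaMP6f, because it very rarely causes seizures under similar delivery. This matters more than the small events you will lose.
2. Run a full-length dilution pilot with lenses fitted and select the weakest dose that images adequately, because heavier expression raises risk. Never skip this for a slow indicator.
3. Collect EEG, EMG and video from pilot and GFP control mice for 24–48 hours weekly. Imaging sessions miss seizures, and the evidence favoring GCaMP6f is too limited to guarantee safety.
4. Image untrained mice on the same schedule after injection, because a rise shared by both groups cannot be attributed to training.
5. Report mice with seizures and analyze them apart before correlating activity with performance, since the effect on learning is unknown.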